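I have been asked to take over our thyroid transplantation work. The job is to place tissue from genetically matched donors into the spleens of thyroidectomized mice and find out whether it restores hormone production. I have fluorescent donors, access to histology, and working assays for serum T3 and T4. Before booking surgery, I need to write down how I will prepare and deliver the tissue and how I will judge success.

Thyroid placed in the spleen regains a blood supply in about two days. My instinct to mince it finely for oxygen therefore addresses a brief shortage, and at a high price: pieces around 0.2 mm tend to disappear, whereas those of 0.5–0.7 mm last.

Geometry offers a plausible, untested reason. With width d and a damaged rim of depth t, the intact fraction is about (1 − 2t/d)³. If I assume t is 0.05 mm, I keep 13% at 0.2 mm and 63% at 0.7 mm. I want the biggest pieces this thin organ can safely take.

1. A week beforehand, I will relocate the spleen under the skin, preserving its vessels.
2. I will divide each lobe roughly into thirds and trim them to 0.7 mm, since anything bigger risks bleeding.
3. I will load 1.5 mg, about four to eight pieces, in 75–100 µL of 0.75% hyaluronic acid.
4. I will inject with a 20G needle. Its bore is only about 0.6 mm, but the tissue yields, so I must resist trimming further.
5. If pilot mice bleed, I will drop to 0.5 mm and 23G.
6. At four weeks, I will measure T3 and T4, expecting normal values, and confirm in a subset that they fall after splenectomy.
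7. I will section the spleens serially, find the grafts by fluorescence, and count follicles every 50–75 µm, noting colloid, epithelial integrity and necrosis. Counts dip before climbing between weeks two and eight, so an early decline need not mean failure.

The evidence is thin, needle injury may contribute to the size effect, and other labs' results are mixed. I will check sizes at equal mass in our pilot. I should treat 0.7 mm as a practical ceiling for this site, and the carrier and relocation as aids that may not be essential.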